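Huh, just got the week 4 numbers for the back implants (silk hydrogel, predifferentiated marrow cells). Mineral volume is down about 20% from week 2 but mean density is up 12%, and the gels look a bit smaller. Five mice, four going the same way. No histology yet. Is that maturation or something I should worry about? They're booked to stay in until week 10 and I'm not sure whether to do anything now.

My best bet is early resorption with some compaction. Volume times density gives about 10% less total mineral (0.80 × 1.12 = 0.90), whereas maturation should maintain or increase it. Losing faint mineral can itself raise mean density. Without an inducer such as BMP-2, mineral in gels under the skin can be largely gone from about week 5, so week 10 may be too late, though silk's timing is uncertain.

Check total mineral per implant now, using a generous outline, phantom calibration and two or three thresholds, with each mouse's own bone as a reference. If the loss vanishes at lower thresholds, it's probably segmentation or simple compaction. If bone shifted too, suspect calibration.

If the loss is real, you used no BMP-2 and you need mineralised explants, harvest now. Otherwise, rescan weekly and continue to week 10 if mineral holds. If it falls again, take two for H&E, von Kossa and TRAP to distinguish remodelling bone from disappearing deposits, and bring the endpoint forward if there's no bone. For lasting mineral next time, add BMP-2 at implantation.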